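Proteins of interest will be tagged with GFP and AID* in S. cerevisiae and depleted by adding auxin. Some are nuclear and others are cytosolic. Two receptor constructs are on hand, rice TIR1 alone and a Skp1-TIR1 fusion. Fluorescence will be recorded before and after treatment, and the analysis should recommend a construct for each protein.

A hasty report would recommend the fusion for speed, citing easier ligase assembly and the fission yeast precedent. In S. cerevisiae, the fusion can be the weaker degrader. At moderate expression, it takes around two hours to clear a nuclear reporter that plain TIR1 removes in about twenty minutes. Its advantage is an almost intact baseline, while plain TIR1 costs roughly a third. Normalizing each curve to its own start would hide that cost.

We will therefore score baseline and speed separately, using one medium-strength promoter. Baseline loss is 1 − F(receptor)/F(no receptor), where F is background-subtracted fluorescence of the same tagged construct without auxin. Speed comes from F(t)/F(0) after adding 1 mM NAA in early log phase, alongside a treated receptor-free control. Nuclear proteins will be read every few minutes initially, and cytosolic proteins followed for several hours.

Each protein gets the least leaky receptor that meets its deadline. The expected ranking rests on few reporter conditions, so our own curves will decide. Untreated tagged and untagged strains will also be compared.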